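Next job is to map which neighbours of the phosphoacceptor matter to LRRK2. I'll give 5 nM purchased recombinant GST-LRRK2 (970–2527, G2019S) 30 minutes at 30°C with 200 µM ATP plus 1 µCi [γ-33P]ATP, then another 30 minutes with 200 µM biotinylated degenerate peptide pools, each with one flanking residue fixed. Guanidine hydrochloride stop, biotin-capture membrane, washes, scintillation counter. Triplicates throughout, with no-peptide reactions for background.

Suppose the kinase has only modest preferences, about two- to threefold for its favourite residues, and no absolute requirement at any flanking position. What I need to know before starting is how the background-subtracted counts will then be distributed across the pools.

I expect a fairly flat profile, with essentially every pool above background. Each pool fixes just one position and offers a mixture at the others, so without an absolute requirement, all contain usable substrates. Favoured residues should give roughly two to three times the typical counts, and disfavoured ones shallow dips. Pools with a fixed serine or threonine may read somewhat high because they offer an extra acceptor.

A co-purifying kinase could superimpose its own motif, and the no-peptide blank would not remove that. But at 5 nM LRRK2, even a 1% kinase contaminant would be only 50 pM, and would have to work roughly a hundred times faster on these pools to match it. LRRK2 is slow enough to make that conceivable, but it requires an unusually abundant, active kinase among the impurities, and nothing here points to one in this affinity-tagged, activated enzyme.

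The flat profile is the one to plan for: most pools clustered around a common level, a few standing two- to threefold higher, and no position where one residue takes nearly all the counts.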